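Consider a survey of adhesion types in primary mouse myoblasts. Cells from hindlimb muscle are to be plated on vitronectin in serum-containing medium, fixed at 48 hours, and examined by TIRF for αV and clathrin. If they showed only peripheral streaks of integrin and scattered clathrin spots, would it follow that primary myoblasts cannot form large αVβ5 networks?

This argument moves from one surface and one time point to a claim about what cells can do. Such a claim is weak even when the surface carries the right ligand, because attachment may precede assembly by many days. In the related C2C12 line, grown with serum, large networks emerge on vitronectin only after about ten days. Primary cells may be similarly slow, in which case a delay would be mistaken for an inability.

C2C12 cells form networks within one to three days on fibrillar collagen I. This is unexplained and rests on representative images, so for primary cells it is a lead to test. Polymerize a very thin layer of neutralized collagen for 30 minutes at 37 °C in 5% CO₂. Score the fraction of cells with networks on both coatings at 24, 48 and 72 hours, with C2C12 alongside, and retain some vitronectin cultures to day ten. Look for interconnected αV and stonin1 without paxillin, which would refute the conclusion on either surface. Measure clathrin separately, because C2C12 networks mostly lack it, and scattered spots could lie within one.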